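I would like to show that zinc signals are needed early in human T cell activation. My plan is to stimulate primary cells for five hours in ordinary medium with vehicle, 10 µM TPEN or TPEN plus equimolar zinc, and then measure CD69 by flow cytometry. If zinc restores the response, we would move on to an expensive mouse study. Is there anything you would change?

I would add a test of copper, because restoration by zinc cannot tell you which metal matters. In aerated, zinc-free buffer, TPEN removes nearly all the Cu(I) from the strong ligand bathocuproine disulfonate within minutes. Oxygen drives the transfer by trapping the copper as Cu(II)-TPEN, and preloading with zinc blocks it. Why should zinc block it? My best guess is that zinc vacates the chelator too slowly.

Will your T cells lose copper as well? I would expect some loss, since TPEN lowers both copper and manganese in copper-loaded fibroblasts. However, yours have no added copper, and even 1 nM free zinc sharply limits capture in buffer over a few minutes, so you need a measurement.

1. Split each donor's cells among vehicle, TPEN, PSP-2 and PSP-2 preloaded with equimolar Cu(I). PSP-2 crosses membranes and selectively binds Cu(I), which makes this the most useful comparison to try first. Begin with 10 µM chelator for your five hours.
2. Keep your zinc group to show whether the effect needs unoccupied TPEN.
3. Stain every sample for viability along with CD69. Loaded PSP-2 could have effects of its own, and dying cells can look poorly activated.
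4. Measure copper, zinc and manganese in washed parallel pellets by inductively coupled plasma mass spectrometry. This gives total metal rather than the mobile pool.
5. If free PSP-2 suppresses CD69 as TPEN does, and the loaded form is inactive and nontoxic, pursue copper, allowing that zinc may also contribute.
6. If PSP-2 does nothing, trust that only if copper fell. Then examine manganese and seek independent evidence for zinc, for example by manipulating a zinc transporter.

For now, describe any zinc-reversible suppression as probably metal-dependent, and hold the mouse order until you have the copper measurements.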